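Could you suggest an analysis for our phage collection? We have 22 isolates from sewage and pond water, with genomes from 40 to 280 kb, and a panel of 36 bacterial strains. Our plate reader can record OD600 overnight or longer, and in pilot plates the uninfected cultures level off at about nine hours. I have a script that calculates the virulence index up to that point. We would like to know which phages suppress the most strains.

Change the script so that it integrates from infection to 24 hours for every pair. Some phages, including certain jumbo phages, lyse a culture only after the control has reached stationary phase. At nine hours their wells look uninfected, so your broadest candidate could finish last.

1. Add about 0.1 phage per cell to 200 µL of exponential culture at OD600 0.1. Include uninfected wells of each strain, and read every 15 minutes for 24 hours.
2. Calculate the area under each curve (AUC) over 0–24 hours, then R = AUC(infected)/AUC(same-strain control).
3. Count a strain as susceptible if R is below 0.8, after checking that this working cutoff lies outside the variation among controls. A fast killer followed by regrowth will usually still pass, because the area it removed early stays missing.
4. Rank phages by the number of susceptible strains. In a separate column, give speed as the first time the cumulative area ratio drops below 0.8.
5. Run your nine-hour version too, and plot the pairs whose calls differ to tell late lysis from early lysis with regrowth. Pilot a longer run if infected cultures are still falling relative to controls at 24 hours.
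6. Confirm hits by plating dilutions, ideally of purified phage, since lysates can carry other antibacterial agents. Try 0.3% top agar before rejecting a hit, as jumbo plaques can be invisible at 0.5%. Bear in mind that liquid screens can miss siphoviruses and phages with turbid plaques.
7. Keep phages with complementary coverage, including slow ones, and sequence them early to exclude temperate phages.

Evidence for late lysis is limited to a couple of related Pseudomonas aeruginosa jumbo phages, so let step 5 show whether yours behave that way. The 24-hour window is a practical choice that slower hosts may outlast, and neither score is known to predict clinical efficacy.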